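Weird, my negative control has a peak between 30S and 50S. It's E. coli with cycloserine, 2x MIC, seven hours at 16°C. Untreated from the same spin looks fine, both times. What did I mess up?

Probably nothing. A cell-wall drug isn't a guaranteed negative after about a doubling in the cold. Vancomycin can give a peak near 40S, where true 50S precursors also run, and cycloserine may be doing the same. Two clean untreated samples largely clear your buffers and gradients. The mechanism is uncertain, but I'd consider these causes, in order:

- The cells are lysing, and the peak is damaged ribosomes. Envelope failure lets magnesium out and gives periplasmic RNase I access, and nicked or unfolded 50S can sediment between the subunits. Harvesting before lysis should fix it.
- Stressed cells are accumulating a real 50S precursor. Assembly is already vulnerable at 16°C, so it can stall without the drug touching a ribosome. Try a shorter exposure or lower dose.
- Weakened cells are breaking during harvest. Skip the washes and resuspend gently in cold buffer with 10 mM magnesium.

The quickest check is your OD readings, if you kept them. A falling OD600 or a small, stringy pellet points to lysis, although a flat OD doesn't exclude it.

Next time, harvest at five minutes and at one, two, four and seven hours, with matching untreated samples. Record OD, plate for viability and look under phase contrast for bulges and ghosts. A peak that arrives as cells die favors damage, while one that builds early in intact, growing cells favors an assembly defect.

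Save the peak fractions and run their RNA beside untreated 50S RNA. Fragmented 23S supports breakdown, whereas full-length 23S with an unprocessed 5′ end, by primer extension or RT-qPCR, supports a precursor. If that's ambiguous, label the RNA and chase it into mature ribosomes before adding drug. Old label in the peak means breakdown.

For the assay itself, use the earliest time at which your positive control shows a peak and cycloserine doesn't. If there is no such window, try a less lytic control such as novobiocin, and validate it the same way. Recheck any hits scored at seven hours, because they could be producing this same nonspecific peak. Look for particles that appear early, contain unprocessed rRNA and mature after drug washout.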